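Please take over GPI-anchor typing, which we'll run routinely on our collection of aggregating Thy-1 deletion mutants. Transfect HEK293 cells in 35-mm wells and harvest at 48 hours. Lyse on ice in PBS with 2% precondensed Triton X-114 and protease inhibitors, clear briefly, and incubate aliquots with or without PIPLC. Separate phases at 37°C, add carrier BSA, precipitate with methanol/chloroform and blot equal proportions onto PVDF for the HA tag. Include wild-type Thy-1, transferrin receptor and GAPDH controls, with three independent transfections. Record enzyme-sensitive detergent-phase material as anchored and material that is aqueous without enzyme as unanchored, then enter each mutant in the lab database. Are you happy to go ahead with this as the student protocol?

The assay assumes that a protein's phase follows its lipid anchor and that PIPLC can reach that anchor. Both are reasonable for folded Thy-1, so I need to ask whether they hold for mutants already known to aggregate.

Several routine concerns seem covered. Wild-type Thy-1 tests enzyme activity, transferrin receptor and GAPDH test phase separation, and carrier BSA helps even out precipitation. A retained hydrophobic anchor signal, or an acylated inositol, could give enzyme-resistant detergent-phase material, but your rule does not call that either anchored or unanchored. A clear enzyme-dependent shift remains good evidence of an anchor.

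The other call is weaker. Cold Triton X-114 will not necessarily dissolve aggregates, and those small enough to survive brief clearing could bury their anchors or carry enough hydrophilic, glycosylated surface to remain aqueous. An anchored mutant would then be aqueous without enzyme and enter the database as unanchored. Larger aggregates could be lost during clearing, leaving an unrepresentative soluble minority to be typed, or sediment with the detergent phase regardless of anchoring. All three controls could look perfect throughout because none of them aggregates, and repeat transfections would reproduce the error.

I would adopt the protocol with two changes. First, I would heat the uncleared lysate protein in a little SDS with reducing agent, then dilute into a large excess of Triton X-114 before digestion and partitioning. The controls should receive identical treatment, with wild-type Thy-1 confirming that residual SDS permits both cleavage and separation. Second, I would blot the input and clearing pellet alongside the phases, recording a mutant as unanchored only when most of it is recovered and remains aqueous after denaturation, and leaving largely insoluble or resistant mutants unresolved. I am fairly confident that the original version risks false unanchored calls, although I cannot predict which mutants would be affected.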